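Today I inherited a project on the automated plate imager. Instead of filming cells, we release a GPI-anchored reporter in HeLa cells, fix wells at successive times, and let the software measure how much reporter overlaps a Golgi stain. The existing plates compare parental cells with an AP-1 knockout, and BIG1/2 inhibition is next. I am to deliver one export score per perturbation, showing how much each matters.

Fixed wells report the same quantity as a movie, namely cargo remaining. They cannot tell me how it left. Without AP-1 or BIG1/2, apparently unsorted tubules can drain the Golgi along microtubules, so one score could make an important factor look dispensable.

The main change is to duplicate the layout. Half the wells, controls included, will get 10 µM nocodazole four hours before release and keep it until fixation. I must see scattered stacks and continued export in those controls.

For BIG1/2, I need GBF1-M832L cells to prevent Golgi collapse. They get 10 µM brefeldin A or vehicle at release, with cycloheximide. Extra wells get brefeldin A washed out at 60 minutes to test recovery. I will corroborate by knockdown, where I expect only a delay.

I will fix wells at close intervals over two hours and make sure the software captures every small stack. Early wells will measure arrival, because slow filling could pass for slow emptying. Then I will fit F(t) = A·exp(−t/τ) + C to well averages from the peak, using the later peak after washout. Flat curves get a fraction retained.

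Each perturbation thus earns two values of τ(perturbed)/τ(control), repeated on independent plates. A higher value in nocodazole points to a bypass.

Fixation can break tubules, so I will book a live microscope to examine carriers with microtubules intact. I will count tubules and co-release the cation-dependent mannose 6-phosphate receptor to see whether the cargoes now travel together. Evidence for such mixing is limited, so I need plenty of cells. I also need high-resolution Rab11 images, since the imager could count attached recycling endosomes as Golgi.

My report will say that the nocodazole score concerns microtubule-independent export under artificial conditions and does not measure a share of normal traffic.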